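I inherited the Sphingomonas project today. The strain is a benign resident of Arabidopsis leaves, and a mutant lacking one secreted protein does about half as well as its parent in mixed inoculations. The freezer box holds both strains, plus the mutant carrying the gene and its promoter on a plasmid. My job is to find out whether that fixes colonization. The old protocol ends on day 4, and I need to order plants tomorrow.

I should order enough plants to sample well into the population plateau, and make that my deciding harvest. Plasmid rescue can emerge long after the defect, so day 4 alone could mislead me. I'll compete both mutant strains separately against the parent at 1:1, harvesting during growth, early plateau and late plateau. Each time, I'll compare log(output ratio/input ratio) between them and against zero, checking that the plain mutant still loses. Two weeks is only a guess borrowed from limited Pseudomonas evidence, so our own growth curve must set my dates.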